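Can an extraction give you a good yield of something the animal never contained? Warm a nematode with detergent and protease to open its cuticle, and you can recover plenty of RNA, but in fragments. Nucleases probably keep cutting while the worm slowly dissolves. More generally, preparation time is also reaction time, and it favors products over starting materials.

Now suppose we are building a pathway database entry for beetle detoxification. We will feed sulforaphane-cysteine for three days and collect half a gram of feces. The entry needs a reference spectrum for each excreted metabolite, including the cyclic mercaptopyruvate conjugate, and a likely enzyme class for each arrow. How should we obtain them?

Our arrows are supposed to describe the beetle, yet any reaction during preparation will leave products that look equally biological. In place of intact RNA, we have a 4-amino compound. In place of fragments, we have the mercaptopyruvate, or hydroxy, form, which it becomes during purification. Purify first and we could omit a metabolite and mislabel an arrow. And since this change needs no enzyme, a denaturant won't rescue us.

So finding the hydroxy form does not justify writing "aminotransferase." Record LC-MS spectra from fresh crude extract, seeking an earlier peak 0.984 daltons lighter. Feed conjugate whose cysteine carries three carbon-13 atoms and one nitrogen-15. If that peak moves up four daltons, the cysteine nitrogen is still aboard. Then draw the route through the amino form, marking the first arrow "proposed oxidation" and the second "spontaneous, possibly during workup."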